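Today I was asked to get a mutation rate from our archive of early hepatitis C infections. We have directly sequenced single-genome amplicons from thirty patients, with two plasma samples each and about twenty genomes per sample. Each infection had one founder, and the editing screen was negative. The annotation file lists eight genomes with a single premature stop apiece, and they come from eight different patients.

Could I be counting any mutation twice? That happens when a defective genome keeps being copied, so that its stop appears in several genomes or visits from one person. Here no patient contributes more than one stop, so these are eight separate events, even if some positions match. The ordinary count stands. I will sum the possible stop-creating substitutions over all scored genomes to get T, calculate 3 × 8/T per nucleotide per cycle, and attach an exact Poisson interval. As usual, I will describe the estimate as probably somewhat high.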